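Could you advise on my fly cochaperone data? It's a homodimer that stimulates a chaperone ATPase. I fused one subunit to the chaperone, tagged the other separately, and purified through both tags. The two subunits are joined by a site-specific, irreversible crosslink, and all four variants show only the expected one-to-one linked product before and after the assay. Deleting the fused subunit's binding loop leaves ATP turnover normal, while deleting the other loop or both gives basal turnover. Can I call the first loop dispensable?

Yes, for stimulating turnover in this construct. I would hesitate if your second subunit could escape, because losing a chaperone contact can break up a purified complex and yield wild-type homodimers that may cover for the deletion. Your irreversible crosslink, present in every variant throughout the assay, closes off that route.

Go ahead with the usual comparison. Fit initial rates at matched concentrations, subtract the double-deletion rate from each, and divide by the similarly corrected wild-type rate. Report those fractions with replicate errors, and assign stimulation to the unfused subunit's loop.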